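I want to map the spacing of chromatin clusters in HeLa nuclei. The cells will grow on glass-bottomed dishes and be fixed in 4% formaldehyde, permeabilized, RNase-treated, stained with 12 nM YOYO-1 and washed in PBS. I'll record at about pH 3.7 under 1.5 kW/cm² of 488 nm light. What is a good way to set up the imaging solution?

Think about the transition as well as the final recipe. Even fixed material can deform when its environment changes, and a sudden change may do more harm than a slow one.

Your transition is the drop in pH. Switch such nuclei directly to about pH 3.6 and, for unknown reasons, they lose roughly 40% of their volume within ten minutes, even in almost salt-free water. You would underestimate the spacing.

Acidifying over hours greatly reduces this and gives cleaner blinking. Seal the cells in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, so that gluconic acid accumulates in place. Mix it fresh, because an old batch is already acidic and delivers the same jolt. Monitor pH in a second dish, and start after three to five hours, once brightness is near 20% of its initial value and isolated flashes appear.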